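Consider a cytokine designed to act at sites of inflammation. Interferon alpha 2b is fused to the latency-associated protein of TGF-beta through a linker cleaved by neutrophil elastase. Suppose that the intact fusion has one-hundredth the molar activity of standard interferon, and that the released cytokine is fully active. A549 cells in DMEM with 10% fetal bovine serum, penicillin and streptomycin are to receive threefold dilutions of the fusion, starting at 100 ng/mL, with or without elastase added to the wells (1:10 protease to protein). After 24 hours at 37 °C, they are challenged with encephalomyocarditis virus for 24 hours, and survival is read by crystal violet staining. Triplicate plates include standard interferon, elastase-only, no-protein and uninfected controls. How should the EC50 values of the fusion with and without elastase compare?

Complete cleavage would lower the fusion's EC50 about 100-fold, but that requires elastase to remain active in the wells. Fetal bovine serum contains alpha-1 antitrypsin and alpha-2 macroglobulin, both of which capture neutrophil elastase rapidly and essentially irreversibly.

The amounts decide whether this matters. At the highest fusion dose, a 1:10 ratio by mass supplies 10 ng/mL elastase, or about 0.3 nM. Medium with 10% serum contains, roughly, micromolar antitrypsin, an excess of several thousandfold. The enzyme should be inactivated within seconds, whereas cleaving a substrate present at only about 1–2 nM would take far longer. Even halving the EC50 requires about 1% of the fusion to be cleaved, and that is unlikely in so short a time. The 24-hour incubation adds nothing once the enzyme is inhibited.

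The controls would not expose this failure. Standard interferon would protect normally, and the elastase-only wells would look untreated whether or not the enzyme was active.

The two EC50 values should therefore be about the same, both roughly 100 times that of standard interferon on a molar basis, reflecting the residual activity of intact fusion. This would not show that the design is faulty. To test activation, concentrated fusion should be digested in serum-free buffer alongside a mock digest, with cleavage and release of intact interferon confirmed by gel or immunoblot. Both can then be diluted into complete medium, which will quench the elastase. Complete digestion should then lower the EC50 about 100-fold, to near that of the standard.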